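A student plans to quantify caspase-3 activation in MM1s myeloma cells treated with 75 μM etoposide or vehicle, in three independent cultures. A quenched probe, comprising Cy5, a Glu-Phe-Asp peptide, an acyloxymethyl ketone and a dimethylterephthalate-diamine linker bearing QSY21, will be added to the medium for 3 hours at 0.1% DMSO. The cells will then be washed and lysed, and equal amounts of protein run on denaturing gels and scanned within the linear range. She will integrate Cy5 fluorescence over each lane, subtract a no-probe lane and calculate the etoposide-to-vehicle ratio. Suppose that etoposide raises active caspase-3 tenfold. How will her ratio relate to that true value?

The scanner responds to Cy5 attached to any protein in the lane. A cysteine protease that attacks the acyloxymethyl ketone expels the quencher and retains the dye, so the measurement is only as specific as that reaction. The no-probe lane removes autofluorescence but none of this off-target labelling.

Cathepsin B is a serious competitor. Acyloxymethyl ketones with dimethylbenzoate-type leaving groups inactivate it efficiently, and phenylalanine at P2 suits it well. Aspartate at P1 favours caspases without excluding cathepsin B, and can also be accepted by legumain. Moreover, a bulky, dye-laden probe is likely to enter partly by endocytosis, giving it three hours among concentrated, constitutively active lysosomal proteases. Even cells with no active caspase-3 would therefore be expected to give a fluorescent lane.

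Little background is needed to matter, because vehicle cells contain little active caspase-3. If their caspase signal is one unit and off-target labelling adds just one unit to each sample, the ratio becomes 11/2, or 5.5. With five units it becomes 15/6, or 2.5. These figures are illustrative, but background at least as large as the basal caspase signal is likely.

Her ratio will probably fall well below ten, by an amount that cannot be predicted exactly. She should integrate only the caspase-3 large-subunit bands at roughly 17 to 20 kDa, excluding cathepsin B near 25 to 30 kDa and legumain near 36 kDa. Immunoprecipitation or pretreatment with a caspase inhibitor and CA-074Me would help confirm the assignments.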